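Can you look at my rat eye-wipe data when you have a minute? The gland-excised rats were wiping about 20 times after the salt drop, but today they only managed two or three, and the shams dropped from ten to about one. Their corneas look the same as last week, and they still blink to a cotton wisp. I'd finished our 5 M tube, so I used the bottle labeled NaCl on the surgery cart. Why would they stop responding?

The cart bottle is probably 0.9% saline. That is about 0.15 M, over 30 times weaker than your usual drop, and barely provokes wiping. Both groups falling together with intact blink reflexes fits this well.

Check the label, then make fresh 5 M by dissolving 2.92 g NaCl in water to a final 10 mL. It dissolves slowly because it is near saturation. Retest a couple of rats per group tomorrow with your usual drop volume and counting window, and record today's run as a suspected solution error.

If counts stay low with fresh 5 M, check for recent analgesics or sedation, especially buprenorphine, and repeat after washout. Keep the new tube somewhere away from the cart.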